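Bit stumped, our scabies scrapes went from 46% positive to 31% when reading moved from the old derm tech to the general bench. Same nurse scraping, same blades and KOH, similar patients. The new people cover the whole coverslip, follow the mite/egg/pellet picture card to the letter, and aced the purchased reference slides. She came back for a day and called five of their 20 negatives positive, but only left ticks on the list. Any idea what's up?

Most likely she counts mite fragments and broken eggshells, which aren't on the card. Blades cut mites apart and hatching splits shells, so a positive scrape often holds no intact mite or egg. Purchased slides tend to show intact specimens, so people can ace them and still dismiss the pieces as debris. Five in 20 is a small sample, but recovering a quarter of your negatives would take 31% to about 48%, roughly the whole gap.

Get her back for an hour at a shared screen, with those five slides if they are still readable, or fresh ones otherwise. Have her point to exactly what earns each tick while the bench readers say what they would call it. Look for loose legs, mouthparts, body pieces with spines or bristles, V-shaped split shells, boat-shaped halves and partly cleared pellets. If they saw it and dismissed it, add photographs of those forms and their lookalikes to the card. Give mite fragments and eggshell fragments their own reporting boxes, so you can see how much of the gap they close. If they never saw it, copy her technique, particularly lowering the light, closing the condenser diaphragm and focusing through thick scale.

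Timing could also contribute. If she read the slides later, the KOH had longer to clear the keratin. Have both read the same slides back to back after 15 to 30 minutes of clearing, and try mineral oil if pellets are disappearing.

She could also be overcalling, especially slivers and irregular scraps, which resemble artefacts, so ask an independent dermatologist or parasitologist to judge the disputed objects blind. Meanwhile, have negatives read twice, and tell the clinicians about those five patients in case they went untreated.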